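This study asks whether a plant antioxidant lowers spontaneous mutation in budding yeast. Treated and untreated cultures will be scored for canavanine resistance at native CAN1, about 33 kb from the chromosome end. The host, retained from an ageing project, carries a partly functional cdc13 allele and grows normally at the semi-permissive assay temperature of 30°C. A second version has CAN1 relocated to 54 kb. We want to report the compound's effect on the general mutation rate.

Neither existing reporter will be taken to represent the genome. Even in a healthy culture, occasional uncapped telomeres can be resected past 70 kb, and the exposed strand is hypermutable. We provisionally expect the 54 kb reporter to run about fourfold above wild type and native CAN1 higher still. Most mutations at both sites could therefore arise in that minority of cells, and a compound that merely reduced resection would look like a general antimutagen.

The primary endpoint will instead use a sole CAN1 copy at 150 kb, since the excess should disappear by about 90 kb. All three positions will be assayed in cdc13 and CDC13 hosts, with and without compound. This also checks the expected reach, which is known for only one allele and arm.

Stocks and selection plates will stay at 23°C. Each group will contain at least twelve cultures, with more to resolve twofold or smaller effects. We will solve μ = f/ln(Nμ), where f is mutant frequency and N is final cell number, and compare medians with 95% confidence intervals. A reduction confined to the mutant's outer reporters will be reported as telomere-associated.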